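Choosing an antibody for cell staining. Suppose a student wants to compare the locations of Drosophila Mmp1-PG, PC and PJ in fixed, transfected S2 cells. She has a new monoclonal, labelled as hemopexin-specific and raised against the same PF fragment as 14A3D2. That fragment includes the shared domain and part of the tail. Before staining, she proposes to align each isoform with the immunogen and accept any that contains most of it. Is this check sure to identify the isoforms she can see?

No. Alignment flags partial matches but cannot settle them. Some check is needed, because a monoclonal whose immunogen enters an alternatively spliced tail can make expressed protein look absent. Clone 14A3D2 misses PJ despite its shared domain, yet detects PC as well as PF. Another clone need not follow that pattern.

The student should group identical proteins and align each with the whole immunogen. PG is identical to PF, so recognition is expected. PC and PJ remain uncertain. She should express tagged versions separately, costain for the tag, and use the new clone only for isoforms it demonstrably recognizes.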